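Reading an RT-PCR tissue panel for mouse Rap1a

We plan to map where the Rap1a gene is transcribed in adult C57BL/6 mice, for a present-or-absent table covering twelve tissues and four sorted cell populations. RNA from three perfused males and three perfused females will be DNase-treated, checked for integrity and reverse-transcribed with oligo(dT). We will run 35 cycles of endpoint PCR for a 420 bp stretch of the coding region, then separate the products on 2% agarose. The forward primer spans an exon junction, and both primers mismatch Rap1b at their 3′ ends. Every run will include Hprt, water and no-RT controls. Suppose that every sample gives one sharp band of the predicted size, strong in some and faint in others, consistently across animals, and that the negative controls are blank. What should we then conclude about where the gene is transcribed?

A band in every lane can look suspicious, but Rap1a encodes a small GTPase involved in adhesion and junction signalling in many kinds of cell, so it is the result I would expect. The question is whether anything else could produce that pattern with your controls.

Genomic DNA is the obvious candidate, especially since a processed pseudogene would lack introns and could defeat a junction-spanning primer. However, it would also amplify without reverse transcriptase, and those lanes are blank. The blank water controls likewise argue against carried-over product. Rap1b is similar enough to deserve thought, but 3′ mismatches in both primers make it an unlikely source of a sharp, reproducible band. But what if a processed pseudogene were itself transcribed? The mouse genome carries thousands of these retrocopies, and some make polyadenylated RNA. A recent copy of Rap1a could retain both primer sites, with the exons already joined, and give the same 420 bp product. Its RNA would survive DNase, be primed by oligo(dT) and amplify only after reverse transcription, so every control would look just as you describe. Mismatches chosen against Rap1b would offer no assurance, and inbred mice would all share the copy. Broad Rap1a expression remains plausible, but any individual band, strong or faint, risks coming from another locus.

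I would conclude only that all sixteen sample types contain RNA from Rap1a or a closely related copy. Before filling in the table, search the C57BL/6 genome with the spliced Rap1a sequence for intronless matches. If any could bind your primers, sequence the product from each tissue and population deeply enough to resolve mixtures, and mark Rap1a present only where reads carry the bases that distinguish the parent gene.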